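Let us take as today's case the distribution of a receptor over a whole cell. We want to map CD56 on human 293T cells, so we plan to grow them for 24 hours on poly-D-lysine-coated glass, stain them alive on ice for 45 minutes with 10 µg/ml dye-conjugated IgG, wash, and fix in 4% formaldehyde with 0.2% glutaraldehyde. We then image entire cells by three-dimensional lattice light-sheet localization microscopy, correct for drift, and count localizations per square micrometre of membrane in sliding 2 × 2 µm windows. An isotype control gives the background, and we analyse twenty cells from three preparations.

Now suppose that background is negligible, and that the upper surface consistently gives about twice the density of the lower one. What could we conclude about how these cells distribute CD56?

Your two surfaces receive antibody very differently. At 10 µg/ml, IgG is about 67 nM, or 40 molecules per cubic micrometre. The upper membrane draws on the whole bath and should label well within 45 minutes. Beneath the cell, a gap of roughly 20 to 50 nm holds only one or two antibodies per square micrometre, against perhaps tens to hundreds of receptors. That volume must be replenished many times from the edge.

Free IgG would diffuse 5 to 10 µm in seconds, even on ice. However, binding consumes the advancing antibody, slowing the front perhaps ten- to a hundredfold, and a crowded cleft barely wider than IgG could slow it as much again. Rough labelling times therefore range from minutes to hours, with the tightest contacts excluded altogether. Chilling also suppresses receptor exchange between surfaces. Missing half the lower receptors is quite plausible, and neither a clean isotype control nor consistency between cells would reveal it.

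Unresolved microvilli and folds could also inflate the upper density by placing extra membrane in each window. A twofold effect would require as much hidden membrane as visible, so this is more likely a contributor than the whole explanation.

You could conclude that the upper surface yields twice the detected label, but not that cells preferentially place CD56 there. Restricted access is my leading explanation. Look for basal labelling that fades from edge to centre, and test whether the ratio falls with a Fab or longer staining. An access-independent comparison, such as fluorescently tagged CD56 normalised to a membrane marker, would establish whether real polarity remains.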